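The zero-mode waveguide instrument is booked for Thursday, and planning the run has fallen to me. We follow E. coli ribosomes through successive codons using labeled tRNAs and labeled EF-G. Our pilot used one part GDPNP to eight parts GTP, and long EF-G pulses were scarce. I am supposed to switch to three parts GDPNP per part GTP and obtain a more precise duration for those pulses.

The new mixture will probably make the pulses several times longer as well as more common. Kinetic evidence suggests that EF-G can lose GDPNP without leaving the ribosome, then escape by binding and hydrolyzing GTP. More analog means more chances to stall again. Waveguides do nothing to remove that competition, although the exchange has not been seen directly.

I will therefore divide the run among 1:8, 1:1, 3:1 and pure GTP, with equal total nucleotide throughout. The pilot's illumination also needs checking, because a dye that survives only as long as the stall halves its apparent duration. I want a bleaching lifetime around ten times the longest expected dwell, and acquisitions lasting several minutes.

Using the tRNA signals to select pulses that advance a codon, I will fit fast and slow exponentials independently for each mixture, with cut-off pulses censored. Then I will plot slow fraction and slow lifetime separately against ratio. If unbroken pulses lengthen, exchange is supported and each duration needs its ratio attached. Only a flat lifetime would justify one shared number.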